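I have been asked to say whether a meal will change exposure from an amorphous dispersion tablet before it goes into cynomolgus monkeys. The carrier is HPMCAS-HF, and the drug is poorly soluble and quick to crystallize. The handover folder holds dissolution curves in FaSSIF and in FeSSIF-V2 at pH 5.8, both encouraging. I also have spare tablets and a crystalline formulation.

My temptation is to write "no concern," but what does that fed curve cover? It represents one point in an intestine reported to range from about pH 5 to 6. Near 5 this polymer hardly dissolves. Could higher pH downstream rescue things? I can't assume so, because the drug may already have crystallized inside the soaked matrix.

Above all, then, I need the same medium at pH 5.0, 5.5, 5.8 and 6.0. I'll measure crystalline solubility in each, load at least double that, and follow both formulations in triplicate for five hours, with FaSSIF for comparison. I'll stir at 75 rpm, since 150 could conceal gelling. Separate tablets will get an hour in gastric medium first, and all residues will go for diffraction.

If the dispersion stalls around crystalline solubility at 5.0–5.5 while the control ignores pH, I'll warn that feeding may reduce and greatly delay exposure, especially if I find crystals. I won't promise a percentage, because the pH explanation remains unproven. A fed/fasted crossover with overnight draws, ending at 48 hours, will test my call.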